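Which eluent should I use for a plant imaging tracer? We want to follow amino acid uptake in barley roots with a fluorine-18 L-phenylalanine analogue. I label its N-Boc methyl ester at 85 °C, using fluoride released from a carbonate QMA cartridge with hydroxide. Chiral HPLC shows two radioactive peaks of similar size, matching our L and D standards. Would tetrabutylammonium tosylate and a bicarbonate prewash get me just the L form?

Best answer: Probably not. Tosylate pushes basic anions off that resin, and a bicarbonate prewash leaves the eluate more alkaline than water alone would. Your Boc methyl ester readily loses its alpha proton, so expect nearly racemic material again.

Put your effort into the precursor. A tert-butyl ester should help substantially, and combining it with N-trityl can give almost pure L product even with hydroxide. Prewash with water only. This advice rests on limited experience with tyrosine-type compounds, so compare your analogue's enantiomeric excess before and after labeling.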